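Can preparing a cell change the answer it gives? Detaching cells with trypsin drops a sensor for the signalling protein TC10 from almost fully active to baseline, by an unknown route. Proteins that switch TC10 off then appear useless, having nothing left to lower.

Likewise, Candida yeast unable to make the sugar trehalose die during dilution in saline, probably from osmotic shock, so colony counts understate how many were alive in the original culture. In both cases, preparation alters cells before the test begins.

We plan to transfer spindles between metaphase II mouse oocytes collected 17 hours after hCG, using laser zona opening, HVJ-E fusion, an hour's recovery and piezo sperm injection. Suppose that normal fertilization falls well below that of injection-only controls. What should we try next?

Here too, cells are disturbed before being judged, and may respond. Transfer corresponds to detachment or dilution, and fertilization to the readout. Even with HVJ-E, it can activate oocytes, probably through calcium entry. Meiosis then resumes during recovery without sperm, making good eggs seem defective.

Try injecting the intact recipient first, away from its spindle. Move it immediately into 2.5 µM cytochalasin B for 5–10 minutes, exchange spindles, fuse promptly and wash thoroughly. This can keep fertilization near control levels, but laboratories report mixed results. Compare both orders within sessions at matched oocyte age, and stain tubulin and DNA in some transfer-first eggs just before injection, looking for anaphase.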